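Products sold under one name can differ in ways that nobody specifies, and results then follow the source. I've been reading about alpha-1-antitrypsin. Blood cells exposed to some preparations yield a medium that curbs inflammatory signalling, while equal amounts of others do little, probably because they lack a free thiol.

Albumin is a milder example. Gold nanoclusters grown in it glow a little less if the supplier has removed its fatty acids, which probably keep the clusters' surroundings rigid or less polar. Protein purity wouldn't reveal that.

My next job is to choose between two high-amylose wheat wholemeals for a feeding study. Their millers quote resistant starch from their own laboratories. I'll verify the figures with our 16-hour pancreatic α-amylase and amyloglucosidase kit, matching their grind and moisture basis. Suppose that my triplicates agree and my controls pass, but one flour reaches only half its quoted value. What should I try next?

Three laboratories means perhaps three batches of enzyme, and repeating my assay would only reproduce the habits of mine. Equal amylase units may hide as much as equal amounts of antitrypsin or albumin do. If my lot digests wholemeal more thoroughly, I could reject a good flour.

The α-amylase lot alone can make a twofold difference in wheat wholemeal, with kit controls and purified starch almost untouched. It moves some flours more than others, so I can't rescale, or trust my own side-by-side ratio. Nor is there a known chemical marker to screen for.

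I'll get a second lot, preferably that miller's, and run both flours with both, changing nothing else. I'll include starch purified from each grain. If only the wholemeals disagree, that points to the flour matrix, without showing which lot is right. I'll record flour values by lot, and call one flour richer only if both lots do.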